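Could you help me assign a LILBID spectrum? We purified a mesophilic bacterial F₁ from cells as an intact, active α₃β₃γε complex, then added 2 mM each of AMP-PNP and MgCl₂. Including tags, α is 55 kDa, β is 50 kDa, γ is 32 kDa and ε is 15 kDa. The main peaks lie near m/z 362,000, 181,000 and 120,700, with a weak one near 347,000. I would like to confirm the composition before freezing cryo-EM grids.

An ordinary mass assignment will do here. AMP-PNP becomes a concern when F₁ is being built from separate subunits, where it may give only two αβ pairs although ADP or ATPγS gives three. Laboratories differ on that effect, so check it directly if you ever reconstitute this enzyme. Your rings were finished inside the cell before they met the analogue, and you have no reason to screen other nucleotides.

First, calculate the expected mass, which is 3(55 + 50) + 32 + 15 = 362 kDa.

Next, divide by the charge. Charges one, two and three predict m/z values of about 362,000, 181,000 and 120,700, matching your main peaks. Any fourth and fifth charge states would lie near 90,500 and 72,400.

Then subtract ε to get 347 kDa, which accounts for the weak signal. This subunit comes off easily during measurement, so keep desorption gentle. Retain nucleotide and magnesium in the ammonium acetate buffer for any repeat spectra.

Your data support α₃β₃γε. Go ahead and freeze the grids with AMP-PNP.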